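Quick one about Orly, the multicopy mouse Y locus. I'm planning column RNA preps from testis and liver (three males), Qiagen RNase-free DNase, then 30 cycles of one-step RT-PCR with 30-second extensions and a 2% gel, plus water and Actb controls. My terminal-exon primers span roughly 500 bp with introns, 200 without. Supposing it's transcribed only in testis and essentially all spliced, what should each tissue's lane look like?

Spliced RNA will give your 200 bp product, whereas unspliced RNA and genomic DNA would both give 500 bp. Both sizes amplify within a 30-second extension under typical conditions and separate easily on 2% agarose.

With so many Y copies, could enough DNA survive to confuse things? The column removes most of it, and DNase cuts most of the remainder too short to span your primers. At 30 cycles, that should leave a faint 500 bp band at worst, and in testis the shorter cDNA template will compete well against it. Crucially, the intron-containing locus can't produce the 200 bp band that you're scoring. If a trace of the larger product does appear, a reaction without reverse transcriptase will tell you whether it's DNA.

So in all three males, expect a clear band at about 200 bp from testis, with little or nothing at 500 bp, and an essentially empty liver lane. Actb should amplify from both tissues, and the water lane should be blank.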